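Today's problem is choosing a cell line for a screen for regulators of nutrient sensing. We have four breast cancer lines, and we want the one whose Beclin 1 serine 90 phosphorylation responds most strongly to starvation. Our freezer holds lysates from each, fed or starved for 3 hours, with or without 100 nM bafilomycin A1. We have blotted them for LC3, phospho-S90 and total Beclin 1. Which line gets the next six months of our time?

Rank the lines using only the lanes that never saw bafilomycin. In each lane, divide phospho-S90 by total Beclin 1 and call that P. Your score is P(starved)/P(fed), and you want the line where it is reproducibly highest.

Now, why not use the treated lanes? You think of bafilomycin as acting at the lysosome, well after initiation. But at this ordinary dose and duration, it also induces S90 phosphorylation in fed cells. That raises your denominator. An excellent starvation responder that also reacts strongly to the drug could fall to last place, and you would screen the wrong cells.

N-acetylcysteine prevents the drug's effect, which points to reactive oxygen species. The support for that mechanism is thin, and there is no established fold change that you could use as a correction. So calculate P(fed with drug)/P(fed) separately for each line. To test the cause, give extra fed dishes 5 mM N-acetylcysteine for 1 hour, then add drug or vehicle and see whether the band still appears. Keep those dishes out of your ranking, because antioxidants may alter autophagy too.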